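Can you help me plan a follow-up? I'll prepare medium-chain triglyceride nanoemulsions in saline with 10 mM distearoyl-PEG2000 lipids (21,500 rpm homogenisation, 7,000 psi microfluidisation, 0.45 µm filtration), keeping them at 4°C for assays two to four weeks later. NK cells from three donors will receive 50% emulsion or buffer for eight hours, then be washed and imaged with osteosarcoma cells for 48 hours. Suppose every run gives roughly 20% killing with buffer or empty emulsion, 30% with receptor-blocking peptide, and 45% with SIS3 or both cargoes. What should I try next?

SIS3 inhibits SMAD3, through which TGF-beta suppresses the NK cell's cytotoxic programme, so its effects on gene expression can outlast a wash. The peptide relieves inhibitory receptor signalling at the cell surface. Both ultimately feed into the same killing machinery, so their benefits need not add.

Eight hours in 50% emulsion is a heavy exposure, and it would matter if the carrier itself altered NK function. Here, empty emulsion matches buffer at 20% in every run, so you can attribute the gains to the cargoes. The peptide adds about 10 percentage points, SIS3 adds about 25, and the peptide gives no detectable extra benefit on top of SIS3 at these doses.

I would next run a small dose matrix to find out whether the peptide helps when SIS3 is below its maximal effect. Try SIS3 at zero, one-tenth, one-third and the full current loading, each with no peptide, the current dose and a higher dose. Keep total emulsion constant, use the same three donors, and compare within each donor. Include a lower and a higher effector-to-target ratio to see whether 45% is a ceiling set by the available NK cells, and compare the full killing curves, since faster killing can be hidden at 48 hours.

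If the peptide speeds killing or achieves the same result with less SIS3, keep the combination. Otherwise, take the simpler SIS3-only emulsion forward.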